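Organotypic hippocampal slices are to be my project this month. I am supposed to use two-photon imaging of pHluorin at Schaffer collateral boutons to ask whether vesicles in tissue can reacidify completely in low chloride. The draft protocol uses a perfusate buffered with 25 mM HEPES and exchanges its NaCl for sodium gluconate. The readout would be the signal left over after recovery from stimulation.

First I must add two comparisons: gluconate against chloride in 5 mM HEPES, and methanesulfonate against chloride in 25 mM. In dissociated mouse hippocampal cultures, gluconate with 25 mM HEPES leaves a lingering signal at glutamatergic boutons. Either alternative abolishes it while acidification stays sluggish, so low chloride alone cannot account for it, however carefully buffer is matched.

My slices may give the same misleading residue. A few extra bottles cost little, so I'll run both comparisons from day one and call an effect chloride-dependent only when it appears in each.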